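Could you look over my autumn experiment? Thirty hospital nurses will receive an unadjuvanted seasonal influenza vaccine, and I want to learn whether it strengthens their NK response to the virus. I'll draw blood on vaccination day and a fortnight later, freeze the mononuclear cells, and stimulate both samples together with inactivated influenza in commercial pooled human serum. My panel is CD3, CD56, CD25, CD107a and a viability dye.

Adult NK cells already turn on CD107a and CD25 when given influenza in pooled serum, and vaccination scarcely alters either while that serum is fixed. Your panel could therefore overlook a real effect.

Add intracellular IFN-γ to detect cellular changes, comparing group averages within cytomegalovirus-negative and cytomegalovirus-positive nurses. Save plasma from both draws too. To detect antibody changes, put each pair on the same baseline cells and read CD107a, keeping vaccine types apart.

Not every lab gets the same results, so begin by running both comparisons on a few nurses, including IgG-depleted serum.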